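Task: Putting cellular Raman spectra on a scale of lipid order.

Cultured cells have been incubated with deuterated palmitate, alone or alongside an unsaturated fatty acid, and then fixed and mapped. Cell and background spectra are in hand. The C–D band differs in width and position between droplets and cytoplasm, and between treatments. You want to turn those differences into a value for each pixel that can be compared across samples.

The usual calibration uses dried palmitic acid-d31/oleic acid mixtures, which fail to reproduce the ordered band of palmitate-loaded droplets. Incomplete mixing is the likely reason. Restricting the series to oleic-rich liquids is no remedy, because their band is too broad and lies too high.

**Fix:** Replace the standards with DPPC-d62 and unlabeled DOPC. These phospholipids cover nearly all cellular band shapes, including those of neutral lipid droplets. Refining the fit cannot substitute for this change.

1. Combine them in chloroform at DOPC/DPPC-d62 ratios, x, of 0–8 in increments of 0.5.
2. Dry onto calcium fluoride and sample roughly ten locations per spot at room temperature.
3. Verify that each spot is uniform and that the set reproduces droplets from contrasting treatments.
4. Trim the standards to 2000–2300 cm⁻¹, subtract their slope, and normalize.
5. Build y(x) by regressing intensity on x at each wavenumber, using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8.
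6. Fit pixels by least squares to αy(x) + βb + γν + δ, with measured background b, wavenumber ν, and α, β ≥ 0. Mask those with little signal.
7. If needed, obtain palmitoyl gauche/trans ratios from molecular dynamics of matching bilayers and fit p + rxⁿ/(q + xⁿ). This presumes that conformation dominates band shape. The ratio climbs from about 0.15 and levels off just above 0.4, so high x values differ little.

**Expected values:** Palmitate-loaded droplets lie near 0, other cytoplasm usually lies at 2–4, and unsaturated droplets reach about 5–8. Do not read these as compositions or viscosities.

**If residuals persist at x = 0:** Label droplets peaking below pure DPPC-d62 as out of range, since their disorder is probably overstated. Extending the series with cholesterol or triglyceride is untested.

**Limits:** Evidence is confined to fixed HeLa cells and is largely visual. Derive tolerances from replicates, and repeat step 3 for other cells or temperatures.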